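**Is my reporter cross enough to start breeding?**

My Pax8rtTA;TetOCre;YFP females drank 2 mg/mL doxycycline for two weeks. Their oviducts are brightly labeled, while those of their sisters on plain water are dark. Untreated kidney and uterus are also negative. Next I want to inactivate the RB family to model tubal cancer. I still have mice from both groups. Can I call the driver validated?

**Best answer:** Checking Pax8-expressing organs is customary, but it misses this line's drug-independent recombination in thymic epithelium. With RB family inactivation, that causes fatal thymic enlargement, however clean the oviduct looks. Choose organs by where your mutation could hurt, too.

Section thymi from both groups, above all the plain-water sisters. Co-stain for keratin and calculate the YFP-positive share of epithelial cells, so thymocytes cannot dilute the result. If you find labeling, pilot your cancer genotype on and off doxycycline, monitoring breathing and comparing thymus weights with Cre-negative littermates.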